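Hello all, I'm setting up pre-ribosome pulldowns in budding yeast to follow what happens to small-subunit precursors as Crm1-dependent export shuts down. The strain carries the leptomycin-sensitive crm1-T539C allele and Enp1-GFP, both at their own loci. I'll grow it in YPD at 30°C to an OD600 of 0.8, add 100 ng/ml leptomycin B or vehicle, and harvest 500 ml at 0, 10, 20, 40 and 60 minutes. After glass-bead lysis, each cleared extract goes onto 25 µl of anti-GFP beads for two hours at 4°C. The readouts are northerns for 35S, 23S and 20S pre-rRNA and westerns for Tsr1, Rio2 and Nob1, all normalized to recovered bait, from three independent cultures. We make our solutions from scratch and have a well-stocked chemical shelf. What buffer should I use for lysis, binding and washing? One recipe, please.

The usual choice is a mild magnesium buffer, but yours has to treat early and late samples alike while the particles themselves change. Losing the export block after lysis is no concern, since leptomycin binds Crm1 covalently and broken cells have no transport to resume. Nob1 could in principle cleave 20S during binding, but that reaction is inefficient in cold extract without added manganese or nucleotides. Salt matters more, because two hours is long enough to lose weakly bound factors, and stalled particles may hold Rio2 differently. That favors moderate potassium acetate over high chloride, with enough magnesium to keep the RNA folded and no EDTA or heparin.

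What could give you three agreeing replicates and still mislead you is unequal extraction. Leptomycin should drive precursors to accumulate in the nucleus, and if some become harder to solubilize, they will leave with the debris. Normalizing to recovered bait would hide this, because it only describes particles that reached the beads. Would a harsher buffer be safer, then? Mild buffers ordinarily release even nucleolar 90S particles from thoroughly broken yeast, so I would not risk stripping your factors to prevent a loss that may never occur. It does deserve a cheap check: in the first experiment, compare equal cell equivalents of pellet and cleared extract at 0 and 60 minutes for Enp1 and the pre-rRNAs. A similar soluble fraction supports reading the time course as a change in composition, whereas a falling one means the late pulldowns represent only a subset.

I am fairly confident in this recipe for lysis, binding and washing: 50 mM HEPES-KOH at pH 7.5, 100 mM potassium acetate, 5 mM magnesium acetate, 0.1% NP-40, 5% glycerol, 1 mM DTT, 1 mM PMSF and 1× EDTA-free protease inhibitors. Make it in RNase-free water, add the last three ingredients fresh, and use it ice cold.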